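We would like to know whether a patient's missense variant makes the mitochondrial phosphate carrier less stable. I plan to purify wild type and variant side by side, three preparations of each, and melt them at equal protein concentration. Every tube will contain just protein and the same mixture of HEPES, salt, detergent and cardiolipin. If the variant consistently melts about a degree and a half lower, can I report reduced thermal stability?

Most people would simply subtract the wild-type melting temperature from the variant's, and here that is right. Small shifts in these carriers become misleading when an added compound is taken for a substrate, because glycine and alanine at 10 to 50 mM also stabilize carriers with unrelated substrates. That situation calls for comparison with other family members. Your tubes differ only in the protein, and your claim concerns stability itself.

Calculate the difference for each pair of preparations, then its mean and confidence interval. If it is reproducibly negative, report the variant as less thermally stable in that buffer.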